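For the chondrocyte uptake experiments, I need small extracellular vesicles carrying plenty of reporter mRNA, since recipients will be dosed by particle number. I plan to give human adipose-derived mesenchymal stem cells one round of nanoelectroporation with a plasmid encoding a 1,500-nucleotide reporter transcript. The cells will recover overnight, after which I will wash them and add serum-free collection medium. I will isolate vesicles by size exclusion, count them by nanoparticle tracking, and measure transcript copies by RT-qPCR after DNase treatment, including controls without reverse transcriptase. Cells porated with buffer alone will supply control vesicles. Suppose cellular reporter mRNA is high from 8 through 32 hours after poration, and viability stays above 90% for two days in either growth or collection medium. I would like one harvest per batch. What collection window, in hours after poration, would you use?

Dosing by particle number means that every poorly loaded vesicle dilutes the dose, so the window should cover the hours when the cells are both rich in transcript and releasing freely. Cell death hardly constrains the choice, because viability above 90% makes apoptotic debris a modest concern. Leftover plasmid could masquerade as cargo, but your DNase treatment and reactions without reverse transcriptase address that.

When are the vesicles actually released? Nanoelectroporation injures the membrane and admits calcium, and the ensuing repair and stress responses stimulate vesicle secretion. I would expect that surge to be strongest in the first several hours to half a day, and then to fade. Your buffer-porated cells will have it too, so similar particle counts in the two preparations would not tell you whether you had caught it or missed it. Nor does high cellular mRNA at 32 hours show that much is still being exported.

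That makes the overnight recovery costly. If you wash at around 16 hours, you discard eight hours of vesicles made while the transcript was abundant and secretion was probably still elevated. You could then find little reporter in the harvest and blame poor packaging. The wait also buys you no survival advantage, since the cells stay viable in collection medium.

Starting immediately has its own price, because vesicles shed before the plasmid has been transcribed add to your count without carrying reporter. How long that empty period lasts cannot be read from your cellular measurements. What has been found experimentally in nanoelectroporated adipose stem cells is that it is short, with message appearing in vesicles by four hours and reaching its maximum at about eight. The main wave of particles comes at roughly eight to twenty hours, so the first few hours contribute relatively little dilution. Vesicle mRNA also drops rapidly after its peak, despite continued expression in the cells, for reasons that remain uncertain.

An early wash thus gains little and risks losing loaded vesicles, whereas a late harvest adds many poorly loaded ones to every dose. These timings come from a narrow range of setups, so confirm them once by taking four-hour fractions from an extra dish and comparing transcript copies with particle counts.

For your single harvest, I would porate in the morning, place reporter and buffer-control cells directly in serum-free medium, and collect that evening. The window is 0 to 12 hours after poration, with no overnight recovery or intervening wash.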